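Dear student,

DNA fiber assays are meant to reveal how well cells copy damaged DNA. With the drug illudin S, however, a sensitive mutant looks almost normal if measured straight after treatment. Its copying slows over the following hours, probably because the drug must first be activated. An effect that hasn't arrived is easily mistaken for one that doesn't exist.

That brings me to your bookings.

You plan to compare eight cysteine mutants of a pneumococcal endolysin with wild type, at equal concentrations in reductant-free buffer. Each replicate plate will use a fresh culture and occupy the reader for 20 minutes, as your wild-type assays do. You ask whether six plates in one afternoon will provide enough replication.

Before counting plates, ask whether each lasts long enough for its slowest sample. Your 20-minute cutoff corresponds to that premature DNA measurement, and lysis to the slowing that has yet to develop. Six plates could agree beautifully that an active mutant is inactive.

Impaired endolysins can lag for over an hour and still end up killing about as well as wild type. The fiber assay is repaired by inserting a wait, but you need to watch throughout, since the delay is itself a result.

Book at least three hours per plate, and spread the replicates across days. Read every minute, with enzyme-free cells alongside, and extend any run that hasn't leveled off. Report each mutant's lag separately from its maximal lysis rate. Shorten the bookings only once you have seen the slowest mutant finish.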